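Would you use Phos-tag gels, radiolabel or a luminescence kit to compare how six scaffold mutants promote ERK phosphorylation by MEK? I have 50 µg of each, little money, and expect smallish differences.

I'd use Phos-tag gels. They are cheap, need little protein, and can resolve unphosphorylated, singly and doubly phosphorylated ERK. Measuring fractions within each lane also cancels loading error, which helps with small differences.

1. Start with 1 µM kinase-dead ERK2, 10 nM active MEK, 1 mM ATP and 10 mM MgCl2 in 30 µl at 30 °C.
2. Titrate wild-type scaffold from about 0.03 to 3 µM and choose a concentration on the rising part of the curve, since excess scaffold can inhibit. At 0.5 µM, a 100 kDa scaffold costs only 1.5 µg per reaction.
3. Sample at 2, 5, 10 and 20 minutes, adjusting MEK to keep conversion below about 30%.
4. Try 8% gels with 25 to 50 µM Phos-tag and twice that concentration of MnCl2. Keep EDTA out of the samples, and quantify with a fluorescent stain to avoid uneven transfer.
5. Compare initial rates across at least three independent runs, each including wild type and no scaffold.

Radiolabel is better if your lab already handles it and the differences are under roughly 20%, or the bands won't resolve. I'd skip the luminescence kit, since ADP detection also counts any contaminating ATPase, which can vary between preps. Check scaffold concentrations together on one gel first, because small errors there can look like mutant effects.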